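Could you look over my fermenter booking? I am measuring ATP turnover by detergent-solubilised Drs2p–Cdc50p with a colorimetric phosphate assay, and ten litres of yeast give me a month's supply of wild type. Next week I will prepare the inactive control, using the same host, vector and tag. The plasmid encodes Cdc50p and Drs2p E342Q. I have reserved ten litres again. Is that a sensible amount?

Yes, keep the booking. Culture volume becomes a worry when Drs2p is mutated at its phosphorylated aspartate, because D560N sharply cuts expression of both subunits. Your construct leaves that residue intact and blocks dephosphorylation, and E342Q purifies with Cdc50p in wild-type amounts.

Grow the ten litres, then induce and purify as you normally do. Check both subunits on your routine gel. Assay the two preparations with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present throughout. Expect similar backgrounds, with stimulation only in the wild type.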